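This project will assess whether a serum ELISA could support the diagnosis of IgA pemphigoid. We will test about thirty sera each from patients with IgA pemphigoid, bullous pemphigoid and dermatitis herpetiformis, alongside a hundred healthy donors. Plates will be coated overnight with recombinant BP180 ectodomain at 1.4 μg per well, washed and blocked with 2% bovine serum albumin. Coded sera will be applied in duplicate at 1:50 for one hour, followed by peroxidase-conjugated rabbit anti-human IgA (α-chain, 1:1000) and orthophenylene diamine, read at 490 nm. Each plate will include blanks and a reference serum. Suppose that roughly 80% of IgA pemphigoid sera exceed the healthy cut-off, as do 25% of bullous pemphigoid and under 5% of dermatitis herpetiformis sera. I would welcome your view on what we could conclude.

I start from where this assay comes from: BP180 ELISAs were developed for IgG in bullous pemphigoid, usually against the small NC16A domain. They rely on plentiful circulating antibody, on the coated protein carrying the right epitopes, and on little competition from other isotypes. Do IgA pemphigoid sera meet those conditions?

Their IgA is often low in titre, and much of it recognizes the shed ectodomain outside NC16A. Using the whole ectodomain and a 1:50 dilution suits that well. Some antibodies need epitopes created by cleavage, and some patients have other targets, so I expect a few misses. But if the antigen were seriously unsuitable, I would not see 80% positive. IgG could also occupy epitopes and hide IgA, although that would lower the signal, chiefly in bullous pemphigoid, and could not create the positives.

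Next I wonder whether the 25% in bullous pemphigoid means the conjugate is detecting IgG. An α-chain-specific reagent should cross-react very little, and since most of those patients have abundant anti-BP180 IgG, substantial cross-reaction should make most of them positive. Accompanying IgA against BP180 is well recognized in that disease and is the likelier explanation. The nearly negative dermatitis herpetiformis group also argues against nonspecific binding by sera from patients with IgA-mediated disease.

I would therefore conclude that the ELISA detects IgA against BP180 and can usefully support the diagnosis. Sensitivity is about 80%, with a 95% interval of roughly 60–90% for thirty patients. It separates IgA pemphigoid well from health and dermatitis herpetiformis, but specificity against bullous pemphigoid is only about 75%, reflecting real serological overlap. A negative result does not exclude the disease, and I would read a positive alongside the clinical picture, IgG serology and direct immunofluorescence showing predominantly linear IgA at the basement membrane.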